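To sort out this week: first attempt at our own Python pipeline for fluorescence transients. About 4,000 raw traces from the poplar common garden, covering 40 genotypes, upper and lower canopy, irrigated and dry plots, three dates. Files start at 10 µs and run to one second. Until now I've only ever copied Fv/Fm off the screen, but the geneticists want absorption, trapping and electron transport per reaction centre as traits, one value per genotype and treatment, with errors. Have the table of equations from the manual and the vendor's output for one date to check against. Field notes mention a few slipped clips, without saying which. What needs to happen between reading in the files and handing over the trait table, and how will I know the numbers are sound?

I'll calculate per trace, validate against the vendor, remove bad traces and only then estimate genotype means.

1. I'll join each file to its tree, genotype, block, canopy, treatment and date, then check time units and headers. Pulse intensity must match, because the fluxes depend on it.

2. Sampling is uneven, so I'll extract by time: Fo at 50 µs, F100 at 100 µs, F300 at 300 µs, FJ at 2 ms and the peak, Fm. The 10 µs first row isn't automatically Fo.

3. With Fv = Fm − Fo, I need VJ = (FJ − Fo)/Fv and Mo = 4 × (F300 − Fo)/Fv. Then TR/RC = Mo/VJ, ABS/RC = (TR/RC)/(Fv/Fm) and ET/RC = (TR/RC) × (1 − VJ).

4. My results should match the vendor's to rounding, trace by trace. An offset most likely means a different Fo or slope window, so I'll check those in the manual first.

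5. Slipped clips let light in or miss the leaf, so I'll flag weak signals, high Fo, jumps and missing steps, plus detector saturation. I'll view all flagged traces and 100 random ones on log time, blind to treatment, and log exclusions. Low Fv/Fm alone isn't grounds, since drought can cause it.

6. Energy sharing between PSII units (connectivity) lowers Mo and may vary with canopy light or severe drought, creating or reversing differences. I'll calculate W = (F100 − Fo)/(FJ − Fo), WE = 1 − [(FJ − F300)/(FJ − Fo)]^(1/5) and C = (WE − W)/[VJ × W × (1 − WE)], inspect negative or extreme values, and multiply each trace's fluxes by its own 1 + C. The correction is noisy and debated, so I'll analyse and supply both versions, flagging effects or rankings that change.

7. I'll fit a mixed model per trait, with genotype, treatment, their interaction, canopy and date fixed, and plot and tree random, adding block and time of day where relevant. Trees are the replicates for genotypes, so treating traces as independent would understate the errors.

8. The table gets adjusted means, standard errors and tree counts. I'll include tree-level data in case the geneticists prefer their own model.

Matching the vendor only proves the arithmetic. I'll trust the traits if healthy irrigated leaves give Fv/Fm around 0.78 to 0.84, genotype rankings broadly agree between replicate trees and dates, and borderline exclusions barely move the means. The handover should also say that all three traits share Mo, so they aren't independent, and that leaf optics can contribute to genotype differences.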